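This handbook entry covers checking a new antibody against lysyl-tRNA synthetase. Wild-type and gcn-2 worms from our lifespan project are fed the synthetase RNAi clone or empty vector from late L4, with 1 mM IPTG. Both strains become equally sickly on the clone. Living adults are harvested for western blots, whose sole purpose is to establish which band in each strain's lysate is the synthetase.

Severe depletion of an essential enzyme can sicken two genotypes equally, so comparisons of tolerance need weaker induction. This blot only identifies a band, and strong knockdown serves that purpose.

1. Keep IPTG at 1 mM, because residual enzyme blurs the answer.
2. Harvest after two to three days, so existing protein has time to decline.
3. Load equal total protein beside the empty-vector samples, because sick worms may yield less.
4. Look for a band of the expected size that fades in both strains, since unrelated bands should generally persist.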